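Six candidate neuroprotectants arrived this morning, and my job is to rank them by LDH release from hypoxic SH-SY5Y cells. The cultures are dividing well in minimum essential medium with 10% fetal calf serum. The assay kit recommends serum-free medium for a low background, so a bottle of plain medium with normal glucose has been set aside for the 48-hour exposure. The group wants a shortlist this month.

A rushed screen could call all six useless because the vehicle wells were never injured. Serum-starved neuroblastoma cells can withstand hypoxia, apparently by spending less ATP on translation. I will keep 10% serum in the deoxygenated medium, avoid starving beforehand, and subtract cell-free blanks for background. Cycloheximide at 5 µg/mL should protect, as might any candidate that slows protein synthesis.

Only one line supports this, and some non-neuronal tumour lines respond oppositely. My first plates will compare serum against none, under hypoxia and normoxia, over one, two and three days.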